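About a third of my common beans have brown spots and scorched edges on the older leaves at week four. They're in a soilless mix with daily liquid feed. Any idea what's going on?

My best bet is fertiliser salt buildup. Daily feeding with little drainage concentrates salts, and beans are sensitive enough to scorch early, starting with the oldest leaves. The affected third may simply be the pots that dry fastest or get the least runoff.

Next is manganese toxicity, especially if you see many tiny dark specks or browned veins. Ammonium in the feed can acidify the mix and make manganese too available. Excess boron also causes spots and burnt margins, so check your micronutrient dose and water supply. Potassium deficiency looks similar, but is likely only if the feed is weak or unbalanced.

The quickest check is a pour-through on three affected and three healthy pots. An hour after watering, add enough distilled water to collect about 50 mL, then measure its electrical conductivity (EC) and pH. Test the feed too, in case of a mixing error.

If the drainage EC is above about 3.5 mS/cm, or much higher in the affected pots, flush with two pot volumes of plain water. Resume feeding at about 1.2 to 1.5 mS/cm with 20% runoff. If the pH is below 5.5, switch to a mainly nitrate feed and aim for 5.8 to 6.3, using flowable lime if needed. If the EC is low, use a complete feed supplying 150 to 200 mg/L potassium.

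Look under the leaves as well. Water-soaked spots with yellow halos, particularly on neighbouring plants, suggest bacterial blight. In that case, remove those plants, keep the foliage dry and use clean seed next time.

If nothing stands out, send older leaves from affected and healthy plants for separate tissue analyses, including manganese, boron, potassium, sodium and chloride. If your mix contains calcined clay, also grow a few plants to maturity in it beside some with a different clay product. Some clays can cause dead leaf spots in soybean, though common beans may respond differently.

Burnt tissue won't recover, so tag the youngest damaged leaf and see whether those above it stay clean over the next ten days. For the next batch, start at half-strength feed and check the drainage weekly.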